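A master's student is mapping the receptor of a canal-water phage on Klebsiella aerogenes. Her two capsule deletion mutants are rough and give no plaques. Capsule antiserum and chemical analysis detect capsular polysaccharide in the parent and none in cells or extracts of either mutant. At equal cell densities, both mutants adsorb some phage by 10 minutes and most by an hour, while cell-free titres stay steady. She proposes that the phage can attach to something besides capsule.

Question 1. When can adsorption to a rough mutant be wrongly credited to another receptor?

This can happen when capsule loss is inferred from appearance and resistance alone. Such mutants, including ΔwcaJ, sometimes keep high-molecular-weight polysaccharide and bind substantial phage, although their lookalikes hardly bind. Not every laboratory sees this, so check your own strains by examining their polysaccharide and comparing mutants early and late.

Question 2. Does that concern undermine her proposal?

No, it does not. She has shown directly that capsular material is undetectable in both mutants, using tests that find it in the parent. There is no sign of leftover capsule to explain the uptake, and stable controls exclude simple phage decay. She can report capsule-independent adsorption without further polysaccharide work.

Question 3. How should she proceed?

She should carry on with ordinary receptor mapping by deleting candidate outer membrane protein or LPS genes in a capsule mutant. For each double mutant, she calculates percent adsorbed as 100 × (1 − free titre / time-matched cell-free titre), then checks that complementation restores any lost binding.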